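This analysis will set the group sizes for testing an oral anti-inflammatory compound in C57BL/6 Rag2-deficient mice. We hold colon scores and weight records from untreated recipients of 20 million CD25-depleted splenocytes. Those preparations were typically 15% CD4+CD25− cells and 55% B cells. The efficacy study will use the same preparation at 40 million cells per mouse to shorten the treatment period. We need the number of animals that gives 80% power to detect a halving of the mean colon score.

The new dose delivers about 6 million conventional CD4 cells alongside abundant B cells and residual CD25−Foxp3+ cells. That combination can rebuild regulatory T cells despite unchanged proportions, leaving vehicle controls with no colitis to treat. Our historical scores therefore cannot support a power calculation at 40 million. We will calculate group sizes for 20 million and retain that dose, checking that viable count × CD4+CD25− fraction is near 3 million. Because the threshold is poorly mapped, any increase will first be piloted beside the established dose, with day 28 histology.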